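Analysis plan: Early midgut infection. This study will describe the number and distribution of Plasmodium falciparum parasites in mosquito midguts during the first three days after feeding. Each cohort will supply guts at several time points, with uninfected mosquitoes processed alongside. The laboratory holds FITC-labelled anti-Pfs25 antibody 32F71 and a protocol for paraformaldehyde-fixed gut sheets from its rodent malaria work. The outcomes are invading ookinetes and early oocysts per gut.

Counts will not come from fixed sheets, because 32F71 apparently fails to recognise paraformaldehyde-fixed ookinetes. Infected guts could score zero, and uninfected controls would look identical. Evidence is limited, so we will first stain known infected material with and without fixation. Early oocysts will be counted on intact, unfixed guts stained with 32F71 at 56–62 hours. Invading ookinetes will be located in complete series of Giemsa-stained 2 µm sections at 28–32 hours. Blank early preparations from cohorts with plentiful day 10 oocysts will be classed as detection failures.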